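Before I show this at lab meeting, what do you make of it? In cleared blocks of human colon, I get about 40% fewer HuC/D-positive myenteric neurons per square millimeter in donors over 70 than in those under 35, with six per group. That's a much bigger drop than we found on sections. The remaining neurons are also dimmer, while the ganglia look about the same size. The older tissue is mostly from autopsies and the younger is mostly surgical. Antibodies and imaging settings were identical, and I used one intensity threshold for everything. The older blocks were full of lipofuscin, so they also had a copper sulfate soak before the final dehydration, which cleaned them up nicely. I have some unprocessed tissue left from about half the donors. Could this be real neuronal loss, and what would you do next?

Some loss could be real, but I suspect much of the 40% is technical. Only the older blocks had copper, and after labeling it can dim specific fluorescence and push neurons below your threshold. Washing may not restore it. Postmortem delay can also weaken HuC/D, and both factors track age.

1. Recount a few stacks by eye, blinded. A shrinking gap implicates the threshold.
2. Split spare tissue from both age groups and process it together, with copper before antibodies, after them, or omitted. Copper's effect varies between protocols, but if late treatment lowers young counts, you have your main suspect. If pretreatment dims lipofuscin and spares labeling, use it for both groups.
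3. Plot counts against postmortem delay, and compare surgical samples alone where possible.
4. Count per ganglion too, since stretch alters density, and check against nuclear-stained sections.

At lab meeting, I'd present it as preliminary and confounded, giving the section estimate more weight for now.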